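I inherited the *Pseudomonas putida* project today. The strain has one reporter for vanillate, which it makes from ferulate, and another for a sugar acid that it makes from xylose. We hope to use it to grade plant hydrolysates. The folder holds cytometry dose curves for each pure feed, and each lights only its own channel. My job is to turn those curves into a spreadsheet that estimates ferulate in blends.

What would the spreadsheet assume? It would treat the ferulate response as identical with and without xylose, and nothing in the folder tests that. Xylose needn't become vanillate to change ferulate uptake, enzyme levels or cell physiology. It could be silent alone and still make me overestimate ferulate.

So I need mixtures first. I'll choose unsaturated doses, watch growth, and run biological replicates with no feed, ferulate, xylose, and both. For the vanillate channel, I'll divide (both − xylose) by (ferulate − no feed), using mean fluorescence. A ratio above 1 by more than replicate scatter means enhancement. Then I'll dilute the xylose stepwise, since a trace might suffice.

In *C. glutamicum* ΔcatB, a little quinate boosts the benzoate-driven muconate signal without becoming muconate, and this depends on QsuB sending carbon to protocatechuate. That is only one pair in one host, so mine might show nothing, or suppression.

If they interact, I'll retest with the vanillate reporter alone, look for a linking enzyme to delete, repeat all four feeds and recalibrate both sensors. I'll also check some blends by HPLC.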